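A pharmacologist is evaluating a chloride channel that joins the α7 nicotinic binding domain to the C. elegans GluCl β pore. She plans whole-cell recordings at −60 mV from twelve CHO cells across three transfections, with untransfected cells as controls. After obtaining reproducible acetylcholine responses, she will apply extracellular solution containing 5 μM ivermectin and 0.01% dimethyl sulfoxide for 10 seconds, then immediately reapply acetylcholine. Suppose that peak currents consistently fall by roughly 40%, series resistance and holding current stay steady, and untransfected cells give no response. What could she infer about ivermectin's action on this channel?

Let's follow everything that touches the cell, starting with the solvent. DMSO can alter membranes and channel gating, but 0.01% is only about 1.4 mM, well below the concentrations usually needed for substantial effects. We would need extraordinary sensitivity for it to remove 40% of the current. A matched vehicle application would confirm this, but solvent is an unlikely explanation.

Next we have acetylcholine and the recording itself. Repeated agonist can desensitise receptors, while pipette dialysis can cause rundown or shift the chloride gradient. However, her responses were already reproducible. Provided that she keeps the same pulse spacing, these processes would have to produce an abrupt drop just when ivermectin arrives, in cell after cell. That is unlikely, and steady series resistance argues against deteriorating access.

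Finally, ivermectin is very lipophilic and lingers in membranes and tubing. Adsorption could lower the delivered concentration, but would not create inhibition. Retention matters more for mechanism, because drug is probably still present when acetylcholine opens the channels. We might also expect ivermectin to activate a GluCl, but that sensitivity is associated with the α subunits, and the steady holding current argues against appreciable opening of this β pore.

She can reasonably infer that ivermectin inhibits the chimera's acetylcholine response, by about 40% after ten seconds at a nominal 5 μM, without detectably activating it. The result is compatible with binding before the channel opens, but we cannot yet distinguish that from rapid action of retained drug upon opening, or allosteric inhibition from pore block.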